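A measurement that responds to several things exaggerates whichever one it is named after, unless the others are properly subtracted.

Calipers placed on a small tumor in a mouse's cheek also span the surrounding muscle. The resulting "tumor volume" can be sizeable when hardly any tumor exists, and blinding the measurer does nothing to remove the extra tissue.

In sludge testing, a fall in dissolved carbon is called biodegradation. Some polymer carbon leaves solution unconsumed, probably as fragments clinging to sludge or glass. An early check for sticking misses this, whereas oxygen uptake tracks what the microbes actually respire.

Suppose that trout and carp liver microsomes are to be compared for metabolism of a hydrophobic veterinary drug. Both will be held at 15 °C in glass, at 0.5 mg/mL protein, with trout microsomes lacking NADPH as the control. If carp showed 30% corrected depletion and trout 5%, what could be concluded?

| Case | Total | Target | Extra contributor |
|---|---|---|---|
| Cheek | Caliper volume | Tumor | Muscle |
| Sludge | Carbon removed | Biodegradation | Probably sorption |
| Fish | Drug lost | Metabolism | Non-metabolic loss |

If carp microsomes have the larger background, the excess will be credited to their enzymes, perhaps inventing a species difference. For fish this is only a suspicion. It comes from limited evidence with tamoxifen, whose background loss can differ between preparations by tens of percentage points despite glass and matched protein, for unknown reasons.

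Since a borrowed control could generate the whole 30%, report carp's parent recovery and state that the fraction metabolized is undetermined. Offer no provisional estimate. To settle it, incubate both preparations with and without NADPH and calculate depletion within each. Real carp metabolism of that size should survive subtraction of carp's own control.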